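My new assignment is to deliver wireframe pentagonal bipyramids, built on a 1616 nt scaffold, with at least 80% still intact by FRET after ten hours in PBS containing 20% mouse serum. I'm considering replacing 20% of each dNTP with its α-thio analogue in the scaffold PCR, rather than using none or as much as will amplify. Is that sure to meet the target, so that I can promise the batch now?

I should use 20%, but test it before promising anything. No, it isn't sure to meet this target. It can roughly double what remains at ten hours, yet nearly half the particles may be gone, well short of what I've been asked for.

Leaving the analogues out would expose me to heavier losses, and 10% may do little. I can't count on adding more, either. With 35% or above, I could get a perfectly usable PCR and end up with worse folding and fewer survivors than at 20%.

So I'll fold small lots at 0%, 20% and 35% and look at them on a gel. Replicates will go into serum and matched nuclease-free buffer for ten hours, with donor-only controls and DNase at the end to fix the FRET baseline. The 35% lot earns a place only by folding well and lasting longer.

If none reaches the target, I'll try a coating, crosslinking or protected staples and repeat the test. I'll commit to the batch only when a pilot clears 80%.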